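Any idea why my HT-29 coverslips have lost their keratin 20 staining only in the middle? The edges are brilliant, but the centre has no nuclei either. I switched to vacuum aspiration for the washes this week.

You've most likely sucked the cells off with the aspirator. No nuclei in the centre points to missing cells, and the brilliant edges show that the keratin 20 staining works. HT-29 cells can peel away as a sheet, especially when confluent.

Check the centre under phase contrast. Bare glass with a torn border confirms detachment. If the cells are still there, refocus, then look for a mounting bubble or a patch that dried or missed the reagents.

Next time, go back to removing washes with a pipette. If you prefer the vacuum, turn it right down, fit a 200 µL tip over the end, tilt the plate and aspirate at the wall, clear of the coverslip. Leave a thin film of liquid and refill each well immediately, running the buffer gently down the side, since a jet onto the centre can strip it too.

If cells still lift, look after each step to find where they go, including before fixation. Coat with collagen I or poly-L-lysine, allow 48 hours for attachment, and fix at 60 to 80% confluence in 4% formaldehyde for 15 minutes. Dipping the coverslips in beakers of PBS is a gentler fallback for washing.

The intact edges should be fine for qualitative images, but repeat anything quantitative, as the remaining cells may not be representative.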